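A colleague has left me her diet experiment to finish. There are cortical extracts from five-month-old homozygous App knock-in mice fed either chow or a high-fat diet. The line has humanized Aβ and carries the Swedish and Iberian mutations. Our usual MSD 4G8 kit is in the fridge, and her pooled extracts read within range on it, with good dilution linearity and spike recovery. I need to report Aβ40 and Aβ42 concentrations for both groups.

Is there any reason to doubt the kit here? A substitution inside the antibody's epitope, as Arctic is for 4G8, would make me compare detectors on real extracts and question the absolute values, though it would not tell me which detector was better. Swedish and Iberian both lie outside Aβ40 and Aβ42, however. These mice make ordinary human peptides that match the supplied calibrators.

I will use the kit we have at her dilutions, read concentrations from the usual buffer-matched standards, and compare the diets on both peptides and their ratio.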